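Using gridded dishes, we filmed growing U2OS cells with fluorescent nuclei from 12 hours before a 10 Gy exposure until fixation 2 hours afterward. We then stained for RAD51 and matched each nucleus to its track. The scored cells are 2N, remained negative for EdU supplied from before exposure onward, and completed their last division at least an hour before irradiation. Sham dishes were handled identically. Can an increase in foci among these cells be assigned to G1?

A cell scored as G1 at fixation was born either before irradiation or after it. If w is the share born afterward, the measured positive fraction is:

P = (1 − w) × G + w × D.

G is the positive fraction among cells already in G1 at exposure, and D is that among daughters of cells exposed in G2 or mitosis. With fixed images alone, w is unknown, since both groups are 2N and escape a short EdU label. That is when a parallel culture with mitosis blocked is needed.

Your tracks show that every scored cell was born before exposure and never divided again. Thus w = 0 and P = G. The lack of EdU also shows that these cells had not entered S phase, so the ordinary analysis holds without a block.

Score about 200 nuclei per condition in each of three experiments, and subtract the sham fraction from the irradiated fraction. A consistent increase supports RAD51 recruitment within G1, although it does not show that recombination was completed.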